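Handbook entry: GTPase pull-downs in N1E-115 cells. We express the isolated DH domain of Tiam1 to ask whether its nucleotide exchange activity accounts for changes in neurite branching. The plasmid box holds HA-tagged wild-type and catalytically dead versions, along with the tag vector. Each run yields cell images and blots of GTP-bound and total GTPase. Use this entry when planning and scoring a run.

1. Write down what the fragment binds before calling it a negative control. DH domains bind myosin II, an inhibitor of Dbl-family exchange factors (GEFs). A dead fragment can therefore free endogenous GEFs and increase signaling.
2. Always normalize to the tag vector, because a mutant baseline erases shared effects. Divide each pulled-down/total ratio by the vector's ratio, and score branching against vector too. Equal increases at equal expression suggest a noncatalytic action.
3. Probe Cdc42 and Rac1 yourself. Reports conflict, and the limited evidence for fragment-driven Cdc42 activation concerns βPIX rather than Tiam1.
4. Standardize feeding and harvesting, since growth factors can transiently release GEFs.
5. Immunoprecipitate Tiam1 by a non-DH epitope to exclude the fragment. Less myosin IIB per recovered Tiam1 supports displacement.
6. Include blebbistatin (50 µM, 30–60 minutes) to release GEFs by a separate route.
7. Test whether displacement withstands dominant negative PAK1 and whether GEF depletion reduces activation, because active Cdc42 can also cause dissociation. One knockdown may be insufficient.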